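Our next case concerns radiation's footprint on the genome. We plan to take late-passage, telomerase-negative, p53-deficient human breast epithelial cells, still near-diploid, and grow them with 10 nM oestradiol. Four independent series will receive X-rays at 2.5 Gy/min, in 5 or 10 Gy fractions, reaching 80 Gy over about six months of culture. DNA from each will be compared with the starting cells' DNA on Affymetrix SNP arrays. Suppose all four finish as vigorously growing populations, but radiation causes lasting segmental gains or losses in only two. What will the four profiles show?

A comparison with starting DNA records every change that becomes common during six months, whatever its cause. Expecting two altered profiles and two flat ones therefore assumes that these cells would keep a stable genome without radiation.

In a stable, telomerase-positive line, culture alone might add only an occasional change. These cells, however, are already at late passage and lack telomerase, so their short telomeres will erode further over the dozens of doublings needed to recover from repeated irradiation. Without p53, they continue dividing as chromosome ends become uncapped. The ends fuse, dicentric chromosomes break at mitosis, and breakage-fusion-bridge cycles generate terminal losses, segmental gains and amplifications. A near-diploid starting state offers no protection against this approaching crisis.

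Such changes could stay invisible on a bulk array if every cell carried different ones. But all four populations finish growing vigorously, which suggests that rare survivors have escaped crisis, usually by reactivating telomerase. That bottleneck, tightened by radiation killing, makes the survivors' rearrangements common enough to detect. Any genotoxic contribution from 10 nM oestradiol is likely to be small by comparison.

All four profiles will therefore most likely show segmental gains and losses, often with arm-level changes, in patterns that differ between series. Two will also contain radiation-induced changes, but the arrays will not reliably reveal which two, because broken chromosomes leave similar copy number outcomes from either cause. Estimating radiation's contribution requires several unirradiated series with the same oestradiol, matched for population doublings, with telomere length, fusions and telomerase followed over time. A cleaner design would introduce hTERT before crisis and begin both arms from a freshly characterised clone.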